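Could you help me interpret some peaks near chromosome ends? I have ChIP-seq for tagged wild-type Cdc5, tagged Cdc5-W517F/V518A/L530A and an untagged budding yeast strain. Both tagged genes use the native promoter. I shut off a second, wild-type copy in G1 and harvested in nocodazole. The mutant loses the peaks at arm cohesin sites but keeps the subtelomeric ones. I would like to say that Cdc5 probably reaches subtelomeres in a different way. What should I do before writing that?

Your reading is reasonable. Leftover signal is misleading when a mutant changes only the phosphate pincer, H641A/K643M, because that protein keeps half or more of its occupancy even at cohesin sites that depend on docking. Your allele alters the peptide-binding cleft, including its conserved tryptophan, and the missing arm peaks show that it has done its job. You need no further Cdc5 allele, so go ahead with the ordinary validation.

1. Choose several subtelomeric peaks and several arm cohesin sites for qPCR. The arm sites are your internal reference for lost docking. Centromeres carry too little Cdc5 relative to cohesin to serve as well.

2. Grow independent cultures of all three strains. Arrest them in G1, repress the covering copy for about 30 minutes, and release into nocodazole with repression maintained.

3. Blot samples from those cultures to confirm that the two tagged proteins are equally abundant.

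4. Convert each measurement to ChIP/input, and calculate (mutant − untagged)/(wild type − untagged) for each locus. Use the untagged value from that same locus, since background varies along chromosomes.

5. Make sure the subtelomeric peaks hold up with uniquely mapping reads and that your primers each amplify a single locus, because these regions are repetitive.

6. Report the two classes of site separately. A genome-wide average would blur the difference you care about.

If the retained fraction is near zero on the arms and stays substantial near the ends, write that subtelomeric association persists when the polo-box cleft is disrupted, consistent with another recruitment route. The experiment does not identify that route or exclude a role for some other surface of the polo-box domain, so leave those questions open.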